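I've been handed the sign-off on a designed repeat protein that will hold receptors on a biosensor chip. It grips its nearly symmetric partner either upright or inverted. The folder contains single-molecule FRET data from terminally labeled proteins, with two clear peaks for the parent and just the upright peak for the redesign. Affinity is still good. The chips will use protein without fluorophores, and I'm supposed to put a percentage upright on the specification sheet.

Above all, I need the redesign measured with and without its dyes, using something other than fluorescence. Every redesigned molecule in this folder carries two changes. If the dye crowds only the inverted complex, a feeble redesign could finish off that peak, and our chips could still be mostly inverted.

Does the parent reassure me? It only shows that inversion survives the dye alone. Good affinity doesn't help either, since upright binding could supply it. Nor can I derive a correction from the parent, because the two changes might interact.

I'll try force spectroscopy, with defined tether sites and a marker domain on each partner. I need whole traces to separate the orientations, with proportions that stay steady across speeds. Then I'll take the inverted fraction f in each sample and compare f/(1−f), labeled over unlabeled. A value well below one would implicate the dyes. Since chips sit for hours, I'll also vary contact time.

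The sheet gets 100(1−f) from the unlabeled redesign. For now, I'm writing "not determined."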